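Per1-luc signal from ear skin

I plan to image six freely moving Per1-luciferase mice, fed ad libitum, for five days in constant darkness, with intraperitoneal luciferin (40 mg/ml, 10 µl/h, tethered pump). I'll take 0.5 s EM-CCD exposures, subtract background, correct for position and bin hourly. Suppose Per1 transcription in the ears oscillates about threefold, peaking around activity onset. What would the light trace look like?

The trace should show about five clear circadian cycles, peaking around activity onset or, more likely, within the following few hours, with troughs roughly half a cycle later. Expect a peak-to-trough ratio of roughly two to three. In constant darkness the period will typically be a little under 24 hours, so peaks will drift slightly earlier each day along with activity.

Light output follows the amount of active luciferase. The reporter must be translated, and its activity decays with a half-life of roughly one to a few hours, so it gives a slightly delayed and smoothed copy of transcription. Hourly binning costs almost no further amplitude and averages out much of the noise in the short exposures.

Substrate supply could distort the trace if it varied strongly with time of day, as it can when luciferin is given in drinking water. Here the pump delivers a constant 0.4 mg per hour regardless of behaviour, and levels should settle within the first several hours. Daily changes in ear blood flow and temperature may modify the shape somewhat, but are unlikely to override a threefold transcriptional rhythm. Position correction and averaging many frames deal with most of the variation from movement.

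Absolute brightness will differ among the six mice, but after scaling each to its own mean and aligning to activity onset, their curves should look much alike.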